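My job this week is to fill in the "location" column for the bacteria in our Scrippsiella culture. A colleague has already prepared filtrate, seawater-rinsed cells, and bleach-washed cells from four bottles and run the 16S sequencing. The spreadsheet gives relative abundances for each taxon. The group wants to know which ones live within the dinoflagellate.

Most people would first divide the bleached percentage by the rinsed percentage and mark low ratios as "surface." I could mislabel an endosymbiont that way, because its share can collapse from something like a third to below 5%. Perhaps bleach attacks DNA inside the alga, or perhaps such a bacterium has more cells waiting outside than multiplying within. Four agreeing bottles would simply repeat either effect.

I will instead judge association from the rinsed cells against the filtrate. Each depleted associate gets both percentages and the entry "closely associated, location unresolved." A footnote will offer those two explanations alongside plain surface attachment, which remains entirely possible.

To complete the column, I will look for obligately intracellular relatives in a phylogeny and use 18S to check for stray protists. Then I will hybridize taxon-specific fluorescent probes, include antisense controls, and examine orthogonal confocal slices through plenty of cells from early and late growth.

This concern rests on little evidence, and the DNA explanation is unproven. Imaging will tell me whether it applies to Scrippsiella.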